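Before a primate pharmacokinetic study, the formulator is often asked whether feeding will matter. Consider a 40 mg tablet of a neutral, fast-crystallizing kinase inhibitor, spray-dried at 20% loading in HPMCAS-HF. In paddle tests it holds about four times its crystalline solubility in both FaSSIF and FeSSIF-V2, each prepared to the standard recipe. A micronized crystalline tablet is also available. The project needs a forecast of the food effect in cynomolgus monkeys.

Standard fed medium, at pH 5.8, can flatter this tablet. A fed cynomolgus intestine may be as acidic as pH 5, where the polymer remains a wet solid in which drug can crystallize. Test both tablets in FeSSIF-V2 adjusted to 5.0, 5.5, 5.8 and 6.0 (75 rpm, five hours). Divide concentrations by crystalline solubility in each medium, and inspect residues microscopically. Ratios falling to about 1 at 5.0–5.5, with crystals and an unchanged control, mean food may reduce and greatly delay absorption. This inference rests on little animal evidence; verify it by dosing fed and fasted.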